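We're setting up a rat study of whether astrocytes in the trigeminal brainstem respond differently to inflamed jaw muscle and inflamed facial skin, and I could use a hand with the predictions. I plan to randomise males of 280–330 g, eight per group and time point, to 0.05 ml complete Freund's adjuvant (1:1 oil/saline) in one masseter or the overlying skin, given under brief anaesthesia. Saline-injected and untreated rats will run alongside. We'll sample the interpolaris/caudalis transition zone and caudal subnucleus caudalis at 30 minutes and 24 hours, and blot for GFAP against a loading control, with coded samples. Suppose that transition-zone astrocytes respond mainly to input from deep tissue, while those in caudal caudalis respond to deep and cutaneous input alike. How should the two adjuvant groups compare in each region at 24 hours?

On your hypothesis, masseter inflammation should raise GFAP in both regions, and skin inflammation mainly in caudal caudalis.

Spread between the tissues could blur that contrast, particularly if the skin injection inflamed enough muscle to drive deep afferents. However, 50 µl of oily emulsion tends to stay as a local depot, and fascia separates the two sites. Some oedema may cross by 24 hours, but that should at most narrow the difference.

So the prediction holds. In the transition zone, expect clearly more GFAP after masseter injection, with the skin group near saline levels. In caudal caudalis, expect both adjuvant groups to rise similarly above saline and untreated rats.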